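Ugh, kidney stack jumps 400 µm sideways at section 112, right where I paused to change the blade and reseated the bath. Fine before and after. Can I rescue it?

Yes, almost certainly. Reseating the bath probably just shifted the specimen, so one translation should fix it.

1. Register the sections either side of the jump by phase correlation, or match several vessels cut in cross section.
2. Working on a copy, pad the canvas and apply that offset to every plane after the jump, identically in all channels.
3. Overlay the pair again. If the centre matches but the edges don't, the bath also turned, so use a rigid fit with rotation.
4. Reslice and check that vessels and the capsule run smoothly through the join.

A new blade can cut thick or thin at first. If tissue is missing, leave a gap of the estimated thickness and exclude that zone from glomerular counts or tubule tracing.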